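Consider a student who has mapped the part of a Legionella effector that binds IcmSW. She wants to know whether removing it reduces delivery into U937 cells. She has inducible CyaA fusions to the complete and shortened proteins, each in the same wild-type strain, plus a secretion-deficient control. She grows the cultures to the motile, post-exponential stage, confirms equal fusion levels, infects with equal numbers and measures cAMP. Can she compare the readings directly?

You may remember that culture age can spoil an experiment on these adaptors. That happens when one strain lacks IcmS. Such bacteria lose the coupling protein DotL on entering stationary phase, and export falls even for effectors that never use IcmSW. With that mutant, we induce early and harvest in late exponential phase.

Now look at what she changed. Her deletion is in the effector, and both fusions are in wild-type bacteria. IcmS is present in both cultures, so DotL is protected, and the two proteins are offered to the same machinery. Her motile cultures are appropriate, and she can go ahead with the readings she has.

She should subtract the secretion-deficient background from each value, then divide the shortened fusion's signal by the complete fusion's signal, doing this across independent infections. A ratio near one says that the region is dispensable for delivery under these conditions. A ratio consistently well below one says that it contributes, although a deletion can disturb folding as well as adaptor binding.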